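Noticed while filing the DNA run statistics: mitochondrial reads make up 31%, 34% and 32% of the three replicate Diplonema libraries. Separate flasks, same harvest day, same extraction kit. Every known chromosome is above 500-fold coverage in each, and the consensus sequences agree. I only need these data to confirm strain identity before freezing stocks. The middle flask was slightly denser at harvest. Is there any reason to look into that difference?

No, there's nothing here to look into. Values of 31%, 34% and 32% are close agreement for libraries from separate flasks, and ordinary variation in growth, extraction and library preparation easily covers three percentage points. The higher density of the middle flask might have contributed, but you can't tell that from three samples, and it wouldn't change your conclusion.

Strain identity rests on the sequence, and the mitochondrial fraction only affects how much coverage you get. With every known chromosome above 500-fold and the same consensus in all three libraries, you have far more evidence than you need. Provided that consensus matches your reference for the strain, its identity is confirmed.

File the numbers as they are and go ahead with freezing the stocks.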